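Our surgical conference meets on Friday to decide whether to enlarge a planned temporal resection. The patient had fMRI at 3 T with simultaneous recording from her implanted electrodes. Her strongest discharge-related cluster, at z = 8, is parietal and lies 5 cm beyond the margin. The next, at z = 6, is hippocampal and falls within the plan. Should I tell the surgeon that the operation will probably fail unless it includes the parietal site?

No, this map cannot justify that advice. Implanted contacts weaken signal within about 1.75 cm, so a hippocampal focus could have been demoted to second place.

Confirm that both clusters are positive responses surviving z > 3.1 and cluster P < 0.01. Then apply the confidence rule, 0.0813·z1 + 0.6135·(z1 − z2) > 1, to the two peaks. Yours gives 1.88 and passes.

Next, overlay every significant cluster on the planned cavity. A spared maximum suggests failure only if the resection misses them all. Your plan removes a weaker cluster, making it partially discordant, and such patients often do well. Present it as indeterminate despite the 5 cm gap, since it has not been established as favourable either.

Before Friday, try neighbouring thresholds, measure the hippocampal cluster's distance from the contacts, and review her other confident maps for a second focus. Let seizure onset, structural imaging and functional risk decide the margin.

The evidence is sparse, concerns completed resections and differs among laboratories, so check how similar patients fared at your hospital.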